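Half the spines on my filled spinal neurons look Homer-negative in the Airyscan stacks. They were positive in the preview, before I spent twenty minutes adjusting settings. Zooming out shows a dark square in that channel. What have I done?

You've bleached the Homer fluorophore, and the dark square is the area you kept scanning. Those spines can't be scored as negative, so exclude that field, including the planes above and below. The rest of the section should be fine.

For the next cell:

1. Adjust settings on an expendable area and save them.
2. Find and frame the dendrite using only the fill channel.
3. Take one stack at low laser power with minimal averaging, and keep live scanning off between acquisitions.

If a single stack still causes fading, use fresh antifade mountant and a stable dye such as Alexa Fluor 568. For an irreplaceable cell, try another branch outside the square. Restaining sometimes recovers signal, but I wouldn't pool those counts with the rest.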